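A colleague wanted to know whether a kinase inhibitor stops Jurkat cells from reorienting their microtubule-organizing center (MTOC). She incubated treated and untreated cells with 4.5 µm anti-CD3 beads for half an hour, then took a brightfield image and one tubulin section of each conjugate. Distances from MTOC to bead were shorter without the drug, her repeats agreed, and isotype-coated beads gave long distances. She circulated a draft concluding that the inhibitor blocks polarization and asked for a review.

The detail that matters is the pairing of Jurkat cells with small anti-CD3 beads, which they can efficiently engulf. A bead in the cytoplasm can end up near the MTOC with no surface synapse, so a drug that merely reduced uptake could produce her result.

Rough geometry, ignoring the nucleus, shows the scale. In a 10–12 µm cell, a random point falls within 2 µm of an outside bead's surface about 3–5% of the time. With the bead just inside, that becomes 20–40%. Her repeats would all share this bias, isotype beads may be taken up less, and her images can miss internalization.

She should repeat the comparison on a flat stimulatory surface:

1. Treat glass chambers with anti-mouse IgG at 25 µg/ml for one hour at 37°C.
2. Keep cells on ice for 20 minutes with mouse anti-CD3 at 1 µg/ml, maintaining drug or vehicle throughout.
3. Let them settle in the chambers for 15 minutes at 37°C, then fix in warm 4% paraformaldehyde.
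4. Label with phalloidin and rabbit anti-tubulin, avoiding anti-mouse secondaries that would detect the stimulating antibody.
5. Image random fields as stacks spaced about 0.2 µm apart, scoring all cells and reaching at least 70 per condition.
6. Count a cell as polarized only if xz and yz views place its MTOC centrally and against the glass.
7. Derive any numerical threshold from a non-activating adhesive surface. Also divide MTOC height by cell height, since the drug might alter spreading.

For now, her draft should report proximity and name engulfment as an alternative explanation. The cells may truly have polarized, and the actual scoring bias has not been measured. She can count enclosed or deeply wrapped beads in z-stacks with a cortical actin marker. If these are rare in both groups, scoring confirmed surface contacts is sound. If they are common, discarding them could leave unrepresentative cells.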